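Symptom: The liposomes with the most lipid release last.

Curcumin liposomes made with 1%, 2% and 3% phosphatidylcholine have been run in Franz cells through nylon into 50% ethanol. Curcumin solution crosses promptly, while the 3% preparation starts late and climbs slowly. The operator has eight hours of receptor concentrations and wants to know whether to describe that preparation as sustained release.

Repeat the whole series on nylon and PTFE of equal pore size before using that description. Vesicles may associate with a membrane, and lipid-rich ones can appear severalfold slower even when free drug passes normally. Prompt passage of the solution does not clear nylon, however far the liposomes trail behind.

Test: Soak both materials in receptor medium for an hour. Allow about six cells per preparation per membrane, with a solution control matched for solvent and concentration. Regress sampling-corrected cumulative release per area on the square root of time over the linear region. Record the slope as the rate and the squared horizontal intercept as the lag. Measure trapped curcumin by sonicating each chopped membrane in ethanol for 15 minutes.

Diagnosis: Put confidence intervals on the between-membrane rate ratios. If they vary with lipid content beyond replicate scatter, or the order flips, at least one membrane is interfering.

Remedy: Replace the membrane that is slower, starts later and holds more drug. No universal limits exist. Assay the receptor for lipid too, since passing or disrupted vesicles can exaggerate the faster result.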